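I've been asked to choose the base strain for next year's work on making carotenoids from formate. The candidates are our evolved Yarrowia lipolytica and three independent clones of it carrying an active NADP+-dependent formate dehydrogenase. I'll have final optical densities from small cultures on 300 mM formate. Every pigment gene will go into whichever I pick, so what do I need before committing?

A plain ranking could cost us the better foundation. In this background the enzyme's advantage stays buried under oxidative stress, while antioxidant protection lets it reach about twice the density.

So I need replicates of all four strains in two media: one with 10 mg/L butylated hydroxytoluene (BHT), vortexed in from 10 g/L in acetone, and one with acetone alone. I'm looking for clones that overtake the parent in BHT, with their ratio to it widening beyond the noise. A shared lift wouldn't count.

I can't assume what extra NADPH does to reactive oxygen species (ROS), as findings vary between labs. I'll stain each group with 20 µM dichlorofluorescin diacetate for 30 minutes and read fluorescence at 485/535 nm, normalized to density. Dense production cultures will need their own test, since the benefit isn't established there.

If the clones lead only with BHT, I'll keep the enzyme and overexpress SOD3 or GSR1 for built-in protection. Once I've rechecked ROS and confirmed more dry weight per formate consumed, that strain gets the pigment genes.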